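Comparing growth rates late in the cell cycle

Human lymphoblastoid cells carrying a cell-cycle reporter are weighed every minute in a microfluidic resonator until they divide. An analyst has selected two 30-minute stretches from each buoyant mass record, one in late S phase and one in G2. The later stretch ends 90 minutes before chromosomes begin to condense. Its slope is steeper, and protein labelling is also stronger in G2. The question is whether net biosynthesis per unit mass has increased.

Begin by locating the windows relative to mitosis. Just after mitotic entry, animal cells swell, and accompanying solutes can raise the mass slope regardless of what translation is doing. A slope from that period needs remeasuring with swelling inhibited, together with a check that translation is unaffected. Here, however, the later window closes 90 minutes before chromosome condensation. Mitotic swelling has not begun and cannot contribute to either slope, so the ordinary analysis applies and no inhibitor is needed.

1. Confirm each window's cell-cycle assignment from the reporter. Inspect the records for faulty readings, such as those caused by debris or two cells passing together, using the same exclusion rules throughout.
2. Check the instrument's calibration and baseline, and confirm that the medium and temperature stayed constant.
3. Fit a straight line to buoyant mass against time in each window. Examine the residuals for jumps or curvature.
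4. Divide each slope by the mean mass in its window. This step matters most here, because a cell is heavier in G2 and would gain more mass per minute even if its growth per unit mass were constant.
5. Divide each cell's normalised G2 rate by its normalised late S rate. Pairing the windows lets every cell serve as its own reference.
6. Average the ratios and calculate a confidence interval, treating cells as the observations and allowing for differences between independent cultures. Successive weighings of one cell are not biological replicates.

A ratio convincingly above one supports faster net biosynthesis per unit mass in G2. A ratio close to one, with a narrow interval, means that the steeper trace is what a larger cell would be expected to produce. Report the protein labelling alongside it, bearing in mind that larger cells also tend to incorporate more label. As usual, mass accumulation describes material retained by the cell and leaves out whatever it secretes.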